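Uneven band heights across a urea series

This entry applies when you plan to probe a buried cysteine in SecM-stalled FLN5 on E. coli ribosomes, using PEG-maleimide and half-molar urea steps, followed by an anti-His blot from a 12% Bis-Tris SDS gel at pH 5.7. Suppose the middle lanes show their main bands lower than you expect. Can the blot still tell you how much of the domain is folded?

Explanation: Intermediate urea leaves this peptidyl-tRNA running faster, and SDS does not undo it. The effect requires the attached tRNA, through a mechanism not yet identified. Height alone is therefore no evidence of protein cleavage or unfolding.

Check: After the urea incubation and label quench, split each sample. Digest one portion with RNase A and run both together. Expect the digested bands to form level rows below their undigested counterparts.

Action: If digestion removes the dip, keep the data. Box the undigested bands lane by lane, since fixed boxes miss signal, and judge folding from labelled divided by total signal.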